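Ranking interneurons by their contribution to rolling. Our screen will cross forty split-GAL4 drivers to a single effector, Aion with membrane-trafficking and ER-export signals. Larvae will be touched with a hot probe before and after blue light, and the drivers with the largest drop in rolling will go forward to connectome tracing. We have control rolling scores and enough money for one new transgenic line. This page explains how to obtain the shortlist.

1. Order the effector in 5×UAS pUAST-attB at attP2, without Syn21 as a precaution. Trafficking signals reduce the expression needed. A 20×UAS vector can impair rolling before illumination, so an important neuron could show a small drop and miss the shortlist.

2. Score each cross unilluminated, dark-reared and retinal-fed, beside parental and no-retinal controls. Evidence for the defect comes from one circuit, and drivers vary in strength, so each needs checking.

3. Set aside crosses with abnormal baselines, even if light affects them. Exclude light leaks and retest with lower expression, because their drops cannot be ranked fairly.

4. Give the remainder 460 nm light at 0.08 mW/cm² for 30 seconds. Dim light suffices because open channels accumulate.

5. Check duration and reversal in separate larvae, resetting immediately with 595 nm at 7 mW/cm². Recovery ties the drop to channel opening.

6. Rank the crosses that pass, expecting partial suppression. Treat those with normal baselines and little silencing as unresolved, since weak drivers may need stronger expression.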